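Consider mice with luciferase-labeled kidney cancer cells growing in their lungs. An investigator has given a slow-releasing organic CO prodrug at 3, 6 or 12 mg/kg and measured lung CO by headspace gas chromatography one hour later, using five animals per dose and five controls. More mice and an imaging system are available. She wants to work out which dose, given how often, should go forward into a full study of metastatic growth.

Write each reading as M = B + Δ, where B is endogenous CO and Δ is the drug's addition. B is roughly 9 pmol/mg, with an SD near 1.5. Detecting Δ requires n ≈ 16×(SD/Δ)² per group, so five mice reliably resolve only about 2.7 pmol/mg. Nothing requires an effective, transient addition to be that large. Hence a rise in M cannot be the criterion.

Effects on growth, however, accumulate. Exponential growth gives log(signal) = a + b×day, and treatment adds c×treatment + d×day×treatment. The gap widens with time, and using the matched CO-depleted product as control makes d attributable to CO.

She should therefore check tolerability, then image about six tumor-bearing mice per group weekly for two to four weeks, comparing schedules concurrently at equal weekly totals. She estimates d by generalized estimating equations clustered by mouse. Under a preset rule, the lowest tolerated dose with a worthwhile effect and a 95% interval below zero advances, subject to histology.

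Because Δ is poorly characterized across donors and sampling times, M stays descriptive until shown to track response.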